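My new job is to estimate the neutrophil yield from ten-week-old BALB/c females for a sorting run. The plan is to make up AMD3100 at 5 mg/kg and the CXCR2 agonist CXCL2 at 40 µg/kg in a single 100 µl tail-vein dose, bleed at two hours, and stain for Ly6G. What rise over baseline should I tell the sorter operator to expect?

Before doing any arithmetic, I see that I'd be pushing one system in two ways at the same moment. Adding up the separate responses assumes that the animal takes the pair as well as it takes each alone, and single-drug experience can't tell me that.

My two pushes are CXCR4 blockade and CXCR2 stimulation. With the related agonist CXCL1, simultaneous dosing at these amounts can kill mice rapidly, even wild types. The mechanism is unknown, other labs' results are mixed, and the evidence comes mainly from irradiated, reconstituted C57BL/6 males. For CXCL2 in my animals I can only suspect a problem. Still, I might promise a rich harvest and end up with dead mice and nothing to sort.

So I'll split the dose. AMD3100 goes in first and the chemokine 20 minutes later, since that is tolerated with CXCL1, and I have no grounds for a shorter gap or the opposite order. I'll check it in a few mice, with humane endpoints settled, staying with them after the second injection and stopping if they show distress. Bleeds before dosing and hourly for three hours should locate the peak. I'll quote a provisional 10- to 14-fold, the roughly additive figure for staggered CXCL1, and replace it with my pilot's number.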